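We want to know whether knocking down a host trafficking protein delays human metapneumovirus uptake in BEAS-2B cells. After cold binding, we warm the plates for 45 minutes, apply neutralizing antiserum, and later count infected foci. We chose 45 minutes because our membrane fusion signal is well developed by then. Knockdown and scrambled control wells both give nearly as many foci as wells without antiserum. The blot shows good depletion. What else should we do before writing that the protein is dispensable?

Your antiserum wells nearly match your untreated wells, which suggests that escape was over before you looked. In these cells, expect more than half of bound infectious metapneumovirus to be beyond antiserum within roughly ten minutes. A knockdown could slow that severalfold and still largely catch up by 45 minutes.

The fusion signal cannot choose the interval for you. Escape may come before or alongside fusion, as here, whereas for astrovirus it can register well after genome release. Its timing belongs to the virus, cells and stopping procedure together.

1. Choose one antiserum lot, dilution, exposure time and temperature. Changing any of them calls for a new curve.
2. Bind virus to control cells in the cold, wash, and add antiserum before any warming. Almost no foci should remain. If many do, weak neutralization or premature warming may explain your result, and you must fix that first.
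3. Warm further control wells for 5, 10, 20, 30, 60 and 120 minutes before adding antiserum. Pair each with wells receiving medium alone, and extend the series if counts keep climbing.
4. Calculate escaped fraction = foci with antiserum / foci without antiserum.
5. Interpolate between the points on either side of 0.5. If the five-minute value is already higher, repeat at perhaps 1, 2 and 3 minutes before estimating anything.
6. Compare knockdown and scrambled cells at that time under identical stopping conditions. Divide each by its own antiserum-free count, since depletion might also affect binding or replication. Delayed entry lowers the fraction.
7. Check the outcome with an antibody-free readout, such as your fusion assay. Run curves for both cell conditions and compare the fold change in half-time from each assay. Do not subtract one assay's half-time from the other's.

Until you have sampled the rising part of the curve, the protein's role in entry remains open.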